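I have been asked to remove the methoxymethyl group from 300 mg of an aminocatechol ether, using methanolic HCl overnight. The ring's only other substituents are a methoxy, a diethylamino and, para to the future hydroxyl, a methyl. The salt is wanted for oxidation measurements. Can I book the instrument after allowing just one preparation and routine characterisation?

I am putting a reactive molecule into strong reagent and counting on a single change. Such treatments can reach a second susceptible group and deliver relatives of the product. In this family, I know that HCl can remove a bromine lying para to the phenol and ortho to the amine, or replace it with chlorine, probably through reversible bromination. That calls for HBr, made from acetyl bromide in methanol.

But that chemistry needs a ring bromine, and my list of substituents contains none. There is no halogen to release. I will use methanolic HCl, confirm conversion, evaporate and characterise the hydrochloride as usual, and book the instrument on that schedule.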